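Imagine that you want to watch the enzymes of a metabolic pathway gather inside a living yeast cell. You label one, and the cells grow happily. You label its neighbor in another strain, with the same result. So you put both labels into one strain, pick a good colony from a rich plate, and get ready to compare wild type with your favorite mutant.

What have you actually shown about that colony? You have shown that it grows when fed.

Consider Arg2 and Arg5,6. Yeast tolerates a C-terminal tag on either, yet tagging both can leave it unable to grow without arginine. You might object that Arg5,6 is cleaved, so the kinase that binds Arg2 should carry no tag. Quite so, and the pair can fail regardless. Perhaps a larger assembly withstands only one insult. Delete the transporter gene SAM5, and this requirement can vanish, while tagged Arg7 with Arg5,6 becomes a failing pair. Our knowledge here comes from plates in one background, but you can see why a binding diagram cannot approve your strain.

So, in each genotype, take cells with no tag, each tag alone, and both. Wash them and spot tenfold dilutions from OD 0.5 on rich medium, minimal medium, and minimal medium plus product, say 1 mM arginine. Does only the double depend on the product? Then confirm that in independent isolates, and either work with the singles or move a tag and test again. Feeding the cells leaves the pathway broken.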